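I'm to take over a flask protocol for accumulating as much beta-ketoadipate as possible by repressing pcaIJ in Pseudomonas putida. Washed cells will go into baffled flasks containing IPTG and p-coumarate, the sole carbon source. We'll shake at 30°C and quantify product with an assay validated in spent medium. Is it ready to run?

Interference from the medium would be the standard objection, but the assay's validation covers it. I notice instead that the cells I value most will be the worst at reproducing, right from the start. Expanding any such population tends to hand it to the unwanted members. Cloning macrophages after knocking out the kinase WNK1 similarly returns cells with a working copy, probably because true knockouts die.

My best producers cut off their own carbon supply. Poorly repressed cells may therefore prevail during lag and turn my product into biomass, though that cause isn't established.

I'll change the order before running it. In this system, inducing during early exponential growth can nearly halve the minimum growth rate relative to inducing at inoculation, and gives more product with less biomass. I'll withhold IPTG, follow each flask's OD, and add it when ln(OD) rises linearly, with over three doublings left to dilute existing PcaIJ. One set induced at inoculation will let me check the gain in yield.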